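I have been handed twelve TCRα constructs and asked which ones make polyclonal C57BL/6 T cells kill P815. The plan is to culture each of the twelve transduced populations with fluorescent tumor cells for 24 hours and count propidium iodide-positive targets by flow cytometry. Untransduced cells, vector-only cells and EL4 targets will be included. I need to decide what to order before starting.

Do I need DBA/2 mice for splenocytes? They matter when metabolic proliferation against P815 determines which chains get tested further, because that filter discards about half of the killers. Here, though, all twelve chains go straight into a measurement of target death. No chain can be lost at a proliferation step, so a second stimulator would have nothing to rescue.

I'll order only what the existing plan needs, and keep the chains that kill P815 above untransduced and vector-only cells while sparing EL4.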